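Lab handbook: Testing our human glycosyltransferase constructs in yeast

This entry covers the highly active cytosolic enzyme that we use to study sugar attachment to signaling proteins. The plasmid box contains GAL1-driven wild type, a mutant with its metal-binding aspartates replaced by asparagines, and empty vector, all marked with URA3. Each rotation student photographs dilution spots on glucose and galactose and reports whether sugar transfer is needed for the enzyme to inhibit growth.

A quick look at galactose alone can wrongly declare sugar transfer irrelevant. Induction may stop both strains, while leak on glucose inhibits only the wild type.

1. Keep new transformants in glucose medium lacking uracil, because raffinose permits more expression and may select suppressors.
2. Equalize independent cultures at an OD600 of 1.0, because neither plate can certify loading.
3. Spot 4 µL of fivefold dilutions on both sugars without uracil, to test two doses. Incubate for three to five days at 30°C.
4. **Score glucose first, against the vector.** A defect confined to wild type supports catalytic dependence even when galactose stops both.
5. Use galactose if glucose growth is normal. If both fail only there, titrate expression, and if both fail on glucose, lower it, because shared failure hides differences.
6. Blot the briefly induced mutant, since missing protein also permits growth.
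7. Assay the mutant in vitro, since the case for residual activity is indirect and overproduction alone could be harmful.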